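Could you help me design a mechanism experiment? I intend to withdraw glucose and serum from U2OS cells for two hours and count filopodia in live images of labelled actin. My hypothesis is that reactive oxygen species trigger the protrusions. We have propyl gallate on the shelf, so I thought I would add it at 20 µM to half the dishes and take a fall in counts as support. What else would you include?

I would change the inhibitor before adding anything. Your propyl gallate dishes will have more filopodia than your other starved dishes, and by your rule you would abandon a correct hypothesis. This response does require hydrogen peroxide, and catalase in the medium strongly inhibits it.

Wash your LifeAct-labelled cells twice in PBS and give them two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. The pair that answers your question is that medium alone and that medium with 60 µg/mL catalase. Alongside it, run a dish with heat-inactivated enzyme, so nobody can credit the extra protein, and a dish with glucose restored, so you can tell losing sugar from losing serum.

Then approach the question from the other direction. Leave two dishes fed, and give one 0.2 mM H₂O₂ for two hours, which will reproduce the response without starvation.

Record how many filopodia form and how long they are as separate measurements, since either can move alone. Leave the propyl gallate on the shelf and order catalase.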